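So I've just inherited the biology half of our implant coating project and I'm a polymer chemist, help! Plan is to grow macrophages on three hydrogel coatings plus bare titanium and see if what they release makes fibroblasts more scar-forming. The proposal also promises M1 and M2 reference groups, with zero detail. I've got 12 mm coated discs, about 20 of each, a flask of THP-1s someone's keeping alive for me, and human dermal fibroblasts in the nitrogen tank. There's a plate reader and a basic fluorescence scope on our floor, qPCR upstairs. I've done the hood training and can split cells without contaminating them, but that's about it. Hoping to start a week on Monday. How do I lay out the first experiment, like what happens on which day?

Run a pilot with three discs per surface, collecting macrophage medium to feed to fibroblasts. This week, thaw the fibroblasts, expand the THP-1s and check your coatings tolerate sterilisation.

- On day 0, seed 200,000 THP-1s per sterile, presoaked disc in 24-well plates, in 1 mL RPMI/10% FBS with 50 ng/mL PMA to make macrophages. Seed nine plastic wells for references.
- On day 2, replace with PMA-free medium.
- On day 3, move discs to fresh wells, leaving behind cells on plastic. Switch everything to 1% FBS. Give three reference wells each 100 ng/mL LPS plus 20 ng/mL IFN-γ (M1), 20 ng/mL each of IL-4 and IL-13 (M2), or nothing. Incubate both stimulant mixes without cells too.
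- On day 4, collect, spin and freeze all media at −80 °C, since M1 cells release most TNF and IL-1β early. Wash everything three times and add 1% FBS medium, limiting stimulant carryover.
- On day 5, collect again.
- On day 6, seed 15,000 fibroblasts per well in 24-well plates.
- On day 7, add each collection 1:1 with low-serum DMEM. Include unconditioned medium and 5 ng/mL TGF-β1 as negative and positive controls, plus the cell-free mixes, since stimulants can affect fibroblasts directly.
- On day 10, fix and stain for α-smooth muscle actin, the scar-forming marker, and nuclei. Save qPCR for round two.

Macrophages often attach poorly to hydrogels, so count stained nuclei on each disc after collection. Include a cell-free disc per surface to catch leachates. Check both reference collections with TNF (M1) and CCL22 (M2) ELISAs, then plan three independent runs.

If washing loses the TNF, consider making later references from recombinant cytokines at measured day 4 levels, without stimulants. These may miss factors, so check that adding stimulants back reproduces the day 4 medium's effect.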